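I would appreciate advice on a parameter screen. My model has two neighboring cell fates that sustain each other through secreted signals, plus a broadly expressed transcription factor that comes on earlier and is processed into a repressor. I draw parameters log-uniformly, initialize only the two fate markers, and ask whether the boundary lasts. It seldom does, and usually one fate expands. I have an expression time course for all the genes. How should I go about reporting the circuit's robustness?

Hold off on calling it fragile. Your repressor starts at zero although the tissue already contains it, so the signals get a head start that can flip cells for good. That alone can hide most of your potential successes.

First, use the time course to identify everything expressed before the fate markers. Exclude anything truly absent, or whose induction you want to test.

Second, and most important, solve for the steady state of that early subnetwork anew with every parameter draw. Work in one cell with the later inputs at zero. A root finder with several guesses is safer than integrating, which could leave you partway through an oscillation.

Third, load those concentrations into all cells except those whose fate represses the early factor, and seed the markers as before.

Finally, run identical draws from both starts and report both fractions, since the effect is model dependent and starting closer makes success easier. Also check whether steady-state activator and repressor levels lie on the correct sides of their half-maximal constants. If many draws meet those conditions and still fail, the start remains suspect.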